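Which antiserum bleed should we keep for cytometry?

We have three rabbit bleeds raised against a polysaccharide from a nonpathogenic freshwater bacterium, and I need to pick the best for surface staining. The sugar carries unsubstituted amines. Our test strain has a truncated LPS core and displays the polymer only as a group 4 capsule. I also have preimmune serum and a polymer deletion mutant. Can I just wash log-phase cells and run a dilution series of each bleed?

Best answer: Fix the test cells before they see any wash or antibody. With no LPS anchor, the polymer may come away unevenly from tube to tube, so a good bleed could look poor.

Spin the culture down gently once and resuspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin (about 0.2% formaldehyde). Leave out Tris, glycine and BSA, which use up the fixative. Mix overnight at room temperature, wash, and titrate each bleed from about 1:500 to 1:10,000. After adding fluorescent secondary and washing, choose the bleed and dilution that best separate your strain from the deletion mutant. Fixing only at the end will not recover the signal.

Formaldehyde does react with amines, but that is probably how it ties the chains to each other and to surface proteins, and polyclonal recognition can withstand it. Support for this is limited to a single polysaccharide, so first compare live and fixed portions of several cultures, with both of your negative controls. If fixed cells are dimmer, suspect epitope damage and shorten the treatment.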